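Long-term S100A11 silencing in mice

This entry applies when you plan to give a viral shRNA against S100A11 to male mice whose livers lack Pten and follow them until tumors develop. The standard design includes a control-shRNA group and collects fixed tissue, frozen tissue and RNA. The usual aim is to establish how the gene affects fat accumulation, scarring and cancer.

Always blot the treated livers for S100A10 before assigning a phenotype to S100A11. The treatment strips out part of the S100A10 protein by one month, and the deficit is still there at five. Neither qPCR nor a three-day culture reveals it.

1. Collect seven or eight livers per group at one month and at the endpoint. Silencing can wane to roughly half within ten weeks, so one harvest cannot represent both stages.

2. Run 10 µg of each lysate on a 15% gel and probe for S100A11 and S100A10 with antibodies that do not cross-react. This result determines the rest of the design.

3. Measure both mRNAs too. This confirms that the target transcript fell. Expect normal S100A10 mRNA, which makes sense if, as is likely, the loss occurs downstream of transcription.

4. Where S100A10 protein is normal, proceed against control shRNA. Where it is low, test an independent S100A11 shRNA, which could avoid the loss if an off-target action is responsible. Change over only when knockdown is equally strong and S100A10 is retained.

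5. When the loss continues, add a group with S100A10 silenced by itself. Such silencing lowers diet-induced fibrosis and raises tumor number in fatty liver. If the partial loss acts likewise, your fibrosis benefit is overstated and a reduction in tumors may be hidden. Check steatosis in this group as well, as published directions differ from lab to lab.

6. Alongside that group, restore S100A10 in mice receiving S100A11 shRNA. If S100A11 alone accounts for an outcome, that outcome will survive restoration.

7. Log tumor volume and number separately. The treatment cuts volume by about half without a clear shift in number.

Until a blot shows S100A10 retained or replaced, write "the shRNA treatment" as the cause in every figure legend and conclusion.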